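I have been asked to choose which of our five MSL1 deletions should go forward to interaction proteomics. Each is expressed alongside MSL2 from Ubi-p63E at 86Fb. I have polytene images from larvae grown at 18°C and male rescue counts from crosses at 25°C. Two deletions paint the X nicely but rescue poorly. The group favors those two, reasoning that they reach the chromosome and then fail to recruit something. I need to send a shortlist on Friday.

Data like these come from two incubators, because cool larvae give better spreads while rescue crosses run at the standard temperature. So my images and counts may represent different protein doses. My GAL4 instinct says that cold means less, but Ubi-driven MSL1 and MSL2 at this site can be more abundant at 18°C. A surplus could make a weak binder look normal, and we would then hunt for a missing cofactor when the real defect is targeting.

Before shortlisting anything, I need spreads of both deletions and the full-length control from 25°C, with copy number matched. If X binding persists where rescue fails, the recruitment idea remains worth pursuing. If only the deletions lose binding, targeting or insufficient protein comes first.

The evidence for the temperature effect covers one genotype and gives no size, so I will also blot male salivary glands from both incubators for MSL1 and MSL2, beside wild type and twofold dilutions. I will divide the loading-normalized signal at 18°C by that at 25°C. Ratios near one across independent rearings would make dosage an unlikely explanation.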